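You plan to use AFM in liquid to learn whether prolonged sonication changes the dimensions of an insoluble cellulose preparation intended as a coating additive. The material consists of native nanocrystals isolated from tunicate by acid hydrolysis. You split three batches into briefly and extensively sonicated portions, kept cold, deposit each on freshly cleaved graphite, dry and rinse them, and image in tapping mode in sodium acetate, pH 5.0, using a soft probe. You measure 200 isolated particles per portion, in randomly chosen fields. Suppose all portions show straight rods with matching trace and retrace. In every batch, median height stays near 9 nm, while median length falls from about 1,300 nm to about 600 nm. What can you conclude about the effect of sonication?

Each batch was split before treatment, so differences between preparations cannot explain a change that appears in all three pairs. The portions were kept cold, which makes thermal degradation unlikely, and native cellulose should not dissolve under these conditions.

During sonication, a particle could break across its length, split lengthwise, or separate from a bundle. Separating overlapping rods could mimic shortening, but bundles should often look thicker or stepped, and dispersing them would tend to lower the height. You see straight, isolated rods near 9 nm in both portions, which is reasonable for individual tunicate crystals. Substantial splitting through their thickness should also have lowered that figure.

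Next the particles are dried onto graphite and rinsed. Some will wash away, and some will lie in clumps that you do not measure. Long rods may tangle more readily, so the medians need not match those in suspension exactly. However, both portions receive the same handling, and it would take a strong, repeatable sorting effect to halve the length without any breakage. Drying could collapse a swollen polymer, but these are compact crystals.

On the surface, graphite step edges can resemble rods, though they would not shorten according to which sample was applied. The probe might push or damage particles, but soft tapping and matching trace and retrace argue against that. Tip broadening adds perhaps tens of nanometres, far short of a 700 nm difference. It does compromise apparent width, which is why height is the better measure of thickness.

Finally, random fields and 200 particles per portion should give reasonably stable medians. One long rod yields several fragments, so these describe the population by number and do not tell us what fraction of the mass was broken.

I would conclude that prolonged sonication shortens these nanocrystals to a little under half their median length, with no detectable change in height, most likely by breaking them crosswise. The ratio of median length to height falls from roughly 145 to 65. Report those values as measurements of deposited, isolated particles. I am confident in the shortening, and somewhat less so in its exact size in suspension.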